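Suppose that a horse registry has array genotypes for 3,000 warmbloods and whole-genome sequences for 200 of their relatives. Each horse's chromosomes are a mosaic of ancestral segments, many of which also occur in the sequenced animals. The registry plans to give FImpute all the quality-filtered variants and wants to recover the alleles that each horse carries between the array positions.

Imputation identifies segments through array markers, and m biallelic markers distinguish at most 2^m haplotypes. Duplication, misassembly or extreme polymorphism adds apparent variants while making markers harder to place. Hence the most must be inferred where the least is observed, and a few such megabases can even abort FImpute's whole chromosome.

Therefore, count variants and markers per megabase beforehand. Flag windows with many variants and few markers relative to chromosome medians, as no cutoff is validated. If a chromosome aborts, exclude its worst block and rerun. Otherwise retain the flags, since finishing does not supply the missing information.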